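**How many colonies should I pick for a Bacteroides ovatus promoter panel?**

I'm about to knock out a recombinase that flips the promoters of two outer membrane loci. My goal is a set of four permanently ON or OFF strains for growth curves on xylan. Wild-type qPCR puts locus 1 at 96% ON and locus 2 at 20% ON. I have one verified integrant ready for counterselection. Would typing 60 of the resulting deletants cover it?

Deletants keep whichever orientations their ancestors had when the enzyme disappeared, so they mostly match the dominant type. Your OFF/ON class is about 0.04 × 0.20 = 0.8%, assuming independence. For 95% odds of seeing it, n = ln(0.05)/ln(1 − p) gives roughly 370 independent clones. Your 60 would share an integrant and could all be alike.

You can get much better odds by letting one mutant switch again for a while. Confirm a single markerless deletant of any type. Clone the complete recombinase gene, with a functional promoter, into a replicating E. coli–Bacteroides shuttle plasmid. Don't use an integrating vector, because you need to get rid of it afterward. Mate it in and grow with antibiotic.

Supplied this way, the enzyme can flatten the wild-type skew. That rests on endpoint PCR for one recombinase in one species, so check yours and don't count on equal quarters. Run orientation PCR on the culture, its parent and wild type. You want convincing ON and OFF products at both loci. If you don't get them, grow longer or alter expression.

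Next, subculture several separate lines without antibiotic, plate them, and patch to find sensitive colonies, continuing the transfers if necessary. These should be locked again. Type both loci in around 30, which covers a class at 10%, then recalculate from your counts. Restreak and save several independent clones of each class. Allelic exchange is the fallback for a missing class or a plasmid that won't cure.

Finally, show by PCR that vector and recombinase are gone, and retype after passage, since a second recombinase could undo the locking. Sequence the switches for changes in repeat number, and quantify both transcripts in every class because the loci may interact. Before those growth curves, let tubes stand and look for settling, which would mislead your OD readings.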